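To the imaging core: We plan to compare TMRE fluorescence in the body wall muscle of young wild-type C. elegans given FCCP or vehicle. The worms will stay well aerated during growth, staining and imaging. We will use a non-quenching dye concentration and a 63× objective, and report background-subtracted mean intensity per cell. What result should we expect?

Reply: A cell average pools everything that takes the dye, so it can mislead when a treatment creates additional stained structures. This is a concern in worm muscle after severe hypoxia, where TMRE labels mitochondrial protein aggregates as well as polarized mitochondria. Those puncta can prop up the mean and hide depolarization, so they should be excluded and counted separately.

That problem requires an appreciable load of puncta, however, and they are rare in normoxic animals. Yours have oxygen throughout, making this the standard uncoupler control.

Expect the FCCP group to be substantially dimmer, because dissipating the potential releases accumulated dye. Use the same acquisition settings for both groups, subtract background from unstained worms, and compare the cell means as planned, treating each animal as one replicate.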